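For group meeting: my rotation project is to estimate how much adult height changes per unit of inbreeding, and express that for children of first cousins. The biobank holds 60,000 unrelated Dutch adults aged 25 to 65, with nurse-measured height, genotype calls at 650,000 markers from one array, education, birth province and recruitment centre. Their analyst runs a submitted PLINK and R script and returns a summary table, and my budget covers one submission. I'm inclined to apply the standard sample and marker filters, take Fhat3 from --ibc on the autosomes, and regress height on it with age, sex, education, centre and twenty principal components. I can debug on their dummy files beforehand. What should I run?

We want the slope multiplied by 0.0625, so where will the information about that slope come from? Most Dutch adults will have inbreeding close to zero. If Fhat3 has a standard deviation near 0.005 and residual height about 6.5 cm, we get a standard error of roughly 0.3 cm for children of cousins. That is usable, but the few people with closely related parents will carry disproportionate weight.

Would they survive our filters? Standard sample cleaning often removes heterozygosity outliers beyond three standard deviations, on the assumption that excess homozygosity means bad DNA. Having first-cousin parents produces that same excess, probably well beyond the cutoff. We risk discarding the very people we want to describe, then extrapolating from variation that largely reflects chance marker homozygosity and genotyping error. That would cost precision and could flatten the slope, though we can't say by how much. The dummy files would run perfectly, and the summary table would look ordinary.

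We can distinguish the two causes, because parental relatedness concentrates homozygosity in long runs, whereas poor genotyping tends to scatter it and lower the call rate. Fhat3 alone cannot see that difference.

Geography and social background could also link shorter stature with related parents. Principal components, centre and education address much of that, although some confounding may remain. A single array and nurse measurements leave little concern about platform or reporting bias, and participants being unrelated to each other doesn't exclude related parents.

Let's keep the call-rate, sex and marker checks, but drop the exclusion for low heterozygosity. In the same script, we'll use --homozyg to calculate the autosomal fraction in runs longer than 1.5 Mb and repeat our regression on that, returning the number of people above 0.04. To decide which slope leads, suppose the genotypes were perfect and everyone stayed in. Would the two predictors then measure the same thing? Fhat3 would still vary through chance homozygosity at common markers, which says little about rare recessive alleles missing from the array. Within a long run inherited from one ancestor, those alleles are homozygous too. If they drive the loss of height, the extra variation in Fhat3 acts as noise, and doubling the variance would roughly halve the slope. A largely outbred sample is especially exposed, because true inbreeding varies so little.

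We'll therefore lead with the fraction in runs, called without pruning markers, and multiply its slope and interval by 0.0625. We expect Fhat3 to give a smaller effect, but it could do well if the causal variants are common, and the choice remains disputed. To check it here, the script will also return both variances and a joint regression, showing whether runs retain the effect when the two compete.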